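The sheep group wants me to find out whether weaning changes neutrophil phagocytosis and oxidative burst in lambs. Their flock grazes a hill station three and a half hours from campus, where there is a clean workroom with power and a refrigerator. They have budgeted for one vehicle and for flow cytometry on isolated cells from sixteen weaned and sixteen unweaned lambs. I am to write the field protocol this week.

Most people would choose citrate dextrose tubes, chill them and drive home when the flock is done. That would mean six hours or more of storage. In cattle, about a fifth of neutrophils are no longer viable by then and burst is falling, whether the anticoagulant is citrate dextrose or EDTA. Such losses could obscure an effect of weaning.

My target is to begin isolation within three hours of the first bleed. The drive alone exceeds that, so the centrifuge goes to the station. I will bleed small batches containing both groups, isolate each promptly and log every delay. Isolated cells also age, so I need to run the assays there, ideally with a borrowed portable cytometer.

The limit comes from sparse cattle evidence and may not suit lambs. I will first process paired tubes immediately and at my longest delay. Using a granulocyte marker and a generous scatter gate, I will calculate the fraction of neutrophils negative for both annexin V and propidium iodide, then count the preparations reaching 80%.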